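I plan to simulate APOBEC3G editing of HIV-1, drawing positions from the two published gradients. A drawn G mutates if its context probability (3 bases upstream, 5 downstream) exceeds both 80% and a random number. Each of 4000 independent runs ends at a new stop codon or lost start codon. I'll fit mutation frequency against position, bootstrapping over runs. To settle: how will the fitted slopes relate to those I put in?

Let's start with what one run contains. We have about 9,000 bases and a little over 2,000 Gs, of which perhaps 100 to 200 pass the 80% cutoff. APOBEC3G favours TGG, so many of these are tryptophan codons that become stops. If roughly one accepted edit in five ends the run, we get about five edits per run, or 20,000 overall. With 150 eligible sites, each is hit in about 3% of runs, some 130 times.

We might worry that stopping so early distorts the gradients. But a stop ends the run everywhere at once, and we draw positions independently instead of walking along the genome. Each site's expected count is therefore its per-draw mutation probability times the same mean run length, provided we count the terminating edit. Running out of Gs would flatten the peaks, but even at 6% occupancy we lose only a few percent.

Next we set the context filter beside the gradient. Among eligible Gs, acceptance ranges only from 0.8 to 1, so it adds modest scatter, comparable to our roughly 9% counting noise per site. It could rival only a very shallow gradient. Eligible sites are unevenly spaced, however, so including ineligible positions or pooling raw counts in windows would mix motif density into the slope. Bootstrapping over runs would not reveal that, because every run uses the same sequence.

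So we should recover both gradients with their directions and relative steepness essentially intact, multiplied by a common factor set by the mean number of draws per run. The raw slopes will not numerically equal the inputs. To compare them, we fit each gradient over eligible Gs, dividing each count by its context probability and by the total number of draws. Those slopes should match the input draw probabilities to within sampling error and slight saturation.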